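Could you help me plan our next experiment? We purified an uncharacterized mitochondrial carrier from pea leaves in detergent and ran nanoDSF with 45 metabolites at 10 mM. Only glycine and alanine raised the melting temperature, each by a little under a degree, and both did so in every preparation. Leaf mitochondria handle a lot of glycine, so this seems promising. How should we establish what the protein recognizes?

Start by changing the protein. At just 10 mM, glycine and alanine can nonspecifically add roughly 0.5–1°C to a carrier's melting temperature. Repeatability, chemical resemblance and the inactive metabolites cannot exclude this.

Run both compounds at 10 and 50 mM on your protein and on phosphate, ADP/ATP and oxoglutarate carriers, matching buffer, detergent and lipid. Subtract each protein's own compound-free melting temperature. If the others rise similarly, you have no convincing candidate and should widen the library. If yours rises well beyond them, test transport in liposomes.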